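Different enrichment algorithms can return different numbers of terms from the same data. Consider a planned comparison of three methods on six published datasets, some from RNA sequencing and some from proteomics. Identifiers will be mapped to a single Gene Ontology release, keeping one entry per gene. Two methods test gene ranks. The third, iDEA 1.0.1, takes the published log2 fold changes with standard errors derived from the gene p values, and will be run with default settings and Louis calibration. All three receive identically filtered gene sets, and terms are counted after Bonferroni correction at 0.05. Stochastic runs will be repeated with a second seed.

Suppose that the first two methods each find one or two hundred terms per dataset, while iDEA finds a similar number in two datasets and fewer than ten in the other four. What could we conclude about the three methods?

The unevenness is what I would look at first. A somewhat less sensitive method should generally trail across datasets, whereas yours matches the others twice and drops more than tenfold four times. Bonferroni correction could produce that cliff if most terms were barely significant, but hardly if many pass by orders of magnitude.

My main concern is that the methods do not receive equivalent information. Ranks are unaffected by the numerical scale of the input, while iDEA fits a mixture model to effects and their variances to infer which genes are differentially expressed. Your standard errors are reconstructed, presumably as the absolute fold change divided by a z score. P values of zero or one then give zero or infinite errors, and adjusted p values inflate the errors while largely preserving gene order. Across published RNA and protein tables, such differences could readily leave iDEA with a poor fit or almost no confidently changed genes, affecting every term at once. A second seed would reproduce the problem.

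The Louis correction could compound this. It accounts for uncertainty in gene status, so a poorly identified mixture can yield very large or invalid variances for the enrichment coefficients. Failed or missing tests would then look like nonsignificant terms in your count.

Conversely, the rank methods could overcall because genes within sets are correlated. Their agreement does not exclude that, although it would not by itself explain why iDEA keeps pace twice.

You could conclude only that iDEA, with these inputs and defaults, returns fewer terms in four datasets. I would suspect an input or fitting problem before inferring lower power or better specificity. Inspect the reconstructed variances, posterior gene probabilities, failed fits and term p value distributions, then rerun with original standard errors where available. Ranking the methods would require null and planted-signal data resembling each dataset.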